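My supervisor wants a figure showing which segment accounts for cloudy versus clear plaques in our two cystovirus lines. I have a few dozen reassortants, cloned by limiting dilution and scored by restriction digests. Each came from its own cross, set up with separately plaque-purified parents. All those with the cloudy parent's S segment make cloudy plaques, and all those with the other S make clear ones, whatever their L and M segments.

I would distrust digest genotypes if the claim hung on one or two stocks, because an unseen second population or a stray mutation could be supplying the trait. These isolates, however, come from dozens of independent crosses with separately purified parents, and the association holds both ways. Accidents in individual stocks would not keep lining up with S. The usual reading is sound, so I will group the isolates by segment origin, plot their plaque types and state that cloudiness maps to S.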